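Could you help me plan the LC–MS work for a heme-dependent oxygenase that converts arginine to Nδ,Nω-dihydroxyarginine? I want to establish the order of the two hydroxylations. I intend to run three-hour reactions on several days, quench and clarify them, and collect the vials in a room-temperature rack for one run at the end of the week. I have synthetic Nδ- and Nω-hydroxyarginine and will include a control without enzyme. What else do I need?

You need a different injection schedule. In these supernatants, dihydroxyarginine is gone within a week at room temperature, and the summed monohydroxyarginine signal increases. Your oldest vials would underreport double hydroxylation and overreport the very compounds you are considering as intermediates. Your control cannot expose this, as it never contains the dihydroxy product.

1. Run both standards first. The isomers coelute, so select MS/MS fragments that tell them apart and calibrate each response.

2. Quench a three-hour reaction when the instrument is ready, and remove the protein. Add an internal standard to correct for evaporation and drift, then dispense sealed replicate aliquots.

3. Inject one set immediately. Leave the others at room temperature, and inject them after three hours and after seven days. Record each isomer and the dihydroxy product relative to the internal standard.

4. For each isomer, subtract the immediate value from the three-hour value and compare that gain with the immediate value itself. This is the decisive comparison, because it covers the same length of time as your reaction. A gain seen only at seven days tells you about storage and does not explain a fresh peak.

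5. If the gain is enough to account for the fresh amount, and dihydroxyarginine falls alongside it, do not take that isomer's presence as evidence of an enzymatic step. If the gain is too small, sample the first minutes of the reaction. An isomer that appears ahead of any dihydroxyarginine can reasonably be read as a direct product.

6. If the aliquots change on standing, try a brief, identical interval between quench and injection for all samples, and see whether it keeps the change acceptably small.

Feeding each standard to the enzyme will tell you which it accepts, but not which it makes from arginine. Drop the end-of-week batch, and take the order from freshly analyzed time courses that resolve both isomers.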